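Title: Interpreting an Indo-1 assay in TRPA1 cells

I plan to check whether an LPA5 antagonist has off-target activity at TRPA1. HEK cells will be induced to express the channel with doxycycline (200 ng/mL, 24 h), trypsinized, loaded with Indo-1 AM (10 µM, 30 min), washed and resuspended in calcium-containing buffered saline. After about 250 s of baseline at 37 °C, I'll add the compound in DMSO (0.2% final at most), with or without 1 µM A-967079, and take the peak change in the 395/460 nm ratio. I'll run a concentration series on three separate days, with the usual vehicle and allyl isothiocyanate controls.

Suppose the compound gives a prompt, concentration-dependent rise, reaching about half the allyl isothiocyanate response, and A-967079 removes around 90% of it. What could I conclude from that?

You could conclude that the compound activates TRPA1 in these cells, so it has off-target agonist activity over the concentrations that gave a response.

A prompt, concentration-dependent calcium rise is what you would expect from channel opening, and about 90% inhibition by the selective blocker A-967079 assigns nearly all of it to TRPA1. Compound fluorescence, membrane leakiness or calcium release through an unrelated receptor should largely survive that blocker. The small remainder could simply be incomplete block.

DMSO can itself raise calcium, but that generally takes concentrations in the percent range, well above your maximum of 0.2%. Your vehicle control also measures any contribution from the solvent or the addition directly. A signal half the size of the allyl isothiocyanate response is not plausibly due to this much DMSO, so subtract the vehicle response and attribute the rest to the compound.

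Express each day's responses relative to allyl isothiocyanate, treat the three days as your independent replicates, and fit an EC50 if the curve reaches a plateau. Reaching half the reference response would suggest partial agonism only if both responses are maximal, and the values will be specific to this overexpression system. Finally, compare the active range with the concentrations you use to block LPA5. Where they overlap, TRPA1 activation could contribute to the compound's effects in any tissue that expresses the channel.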